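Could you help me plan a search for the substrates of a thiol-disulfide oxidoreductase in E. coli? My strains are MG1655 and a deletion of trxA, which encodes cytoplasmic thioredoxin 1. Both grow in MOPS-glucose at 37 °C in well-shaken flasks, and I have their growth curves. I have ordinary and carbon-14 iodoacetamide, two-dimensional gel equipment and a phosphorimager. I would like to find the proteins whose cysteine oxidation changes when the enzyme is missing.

Keep your shaken flasks. Aeration causes trouble when the missing enzyme is the periplasmic oxidant DsbA, since some of its substrates become oxidized anyway in air. Those searches call for filled, sealed tubes. Your deletion removes a cytoplasmic reductase, so you are looking for proteins that become oxidized and then stay that way. Aerobic oxidation supplies your signal, and restricting oxygen could weaken it.

1. Grow at least three independent cultures of each strain with the same flask size, volume and shaking speed, and harvest at OD600 0.4.
2. Transfer 1.8 mL straight into 200 µL of ice-cold 100% (w/v) TCA and leave it on ice for at least 20 minutes. The acid halts thiol exchange.
3. Pellet and wash the protein, then dissolve it in denaturing buffer containing unlabeled iodoacetamide to block free thiols.
4. Precipitate and wash away the excess reagent, then reduce the oxidized cysteines with DTT.
5. Remove the DTT by another precipitation and label the newly freed thiols with radioactive iodoacetamide.
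6. Run the gels, stain for protein and record the radioactivity.
7. Normalize both signals to several abundant spots that are steady between your strains. Check these references, because cytoplasmic proteins may themselves respond to the loss of thioredoxin.
8. Work out label per unit protein for every spot and divide mutant by wild type. Take reproducible increases of about 1.5-fold or more forward for identification by mass spectrometry, using matching nonradioactive gels.

Treat the resulting proteins as candidates, since some changes may be indirect. Thioredoxin 2 and the glutaredoxins can also cover for the missing enzyme, so an unchanged spot does not exclude a substrate. Confirm your best hits by restoring trxA and checking that their oxidation returns to the parental level under the same growth conditions.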